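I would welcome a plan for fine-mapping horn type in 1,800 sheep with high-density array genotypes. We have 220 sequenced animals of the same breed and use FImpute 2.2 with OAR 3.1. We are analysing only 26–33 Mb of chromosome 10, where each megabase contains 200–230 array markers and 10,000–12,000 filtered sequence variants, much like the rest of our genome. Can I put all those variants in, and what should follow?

Yes, include them all. FImpute runs into trouble when its input contains a stretch with a glut of sequence variants and very few array markers, as can happen at 70–74 Mb on this chromosome. Your interval lies far from there, and its counts are ordinary and even throughout. Nothing needs cutting or special treatment, so follow the standard procedure.

1. Extract 26–33 Mb from both datasets. Keep the biallelic variants that passed your filters, and drop animals with poor call rates or doubtful identity.

2. Reconcile the array and sequence data so that shared sites have the same position, strand and counted allele. If any animals were typed both ways, check that their genotypes agree.

3. Write one map in position order, with marker indices for both panels. Code genotypes as 0, 1 and 2, with 5 for missing calls, and supply the pedigree if you have one.

4. Run FImpute with the 220 sequenced animals as the reference. Read its report for parentage conflicts, and confirm that the output contains the expected animals and variants.

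5. Estimate accuracy by splitting the sequenced sheep into five groups of 44. Take each group out of the reference in turn, hide everything except its array sites, and impute it. Correlate the imputed genotypes with the real ones, by variant and by megabase. Expect rare alleles to do less well, and be wary wherever the correlation is below about 0.7.

6. Test each variant against horn type in a model that accounts for sex and relatedness. Allow for dominance and for effects that differ between rams and ewes. If the peak sits near an edge of the interval, widen it and repeat.

7. Shortlist variants by association strength, imputation accuracy and annotation. Close neighbours will often be statistically indistinguishable, so genotype the leading candidates directly before arguing that any is causal.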